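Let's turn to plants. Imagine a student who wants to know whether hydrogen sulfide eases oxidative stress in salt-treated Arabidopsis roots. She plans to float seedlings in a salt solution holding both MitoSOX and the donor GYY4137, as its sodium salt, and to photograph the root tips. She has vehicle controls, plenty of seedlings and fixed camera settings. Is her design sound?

A quick reading of dark roots would credit the plant with something that might have happened in the dish. On nematode growth plates, this donor can quench MitoSOX, for reasons nobody has pinned down. We can't assume it does the same in her solution, but her design couldn't tell us if it did. A disabled probe and a protected root both look dark, however many seedlings she photographs.

So take the plant out. She fills four dishes with her salt solution and adds vehicle to the first, donor to the second, vehicle and dye to the third, and donor and dye to the fourth. She mixes and waits just as she would with seedlings. Then she compares dish four minus dish two against dish three minus dish one. If the control dye hardly glows, she oxidizes both dye dishes equally.

Matching values let her go ahead. A lower value with donor means she should try treating, washing and then staining. That is no guaranteed cure, so she must validate it or move to another validated sensor. Our verdict is that the seedlings wait until those four dishes have been read.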